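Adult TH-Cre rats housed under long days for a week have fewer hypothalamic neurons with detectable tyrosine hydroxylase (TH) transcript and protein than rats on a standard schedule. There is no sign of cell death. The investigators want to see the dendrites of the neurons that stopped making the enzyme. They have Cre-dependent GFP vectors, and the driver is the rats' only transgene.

Labeling requires viral entry and sufficient Cre protein. Cre can remain after TH becomes undetectable, so writing off TH-negative cells is premature. If L neurons lost TH, a fraction r retain Cre, and labeling efficiency is e, then erL are labeled without a reporter allele. Access thus hinges on r, which cannot be assumed from limited neonatal mouse evidence. Co-stain Cre and TH in both groups at the injection time. Extra Cre-positive, TH-negative cells with stable Cre totals imply high r. In that case, promptly inject a fast vector, such as herpes simplex, and include TH-negative green cells when tracing.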